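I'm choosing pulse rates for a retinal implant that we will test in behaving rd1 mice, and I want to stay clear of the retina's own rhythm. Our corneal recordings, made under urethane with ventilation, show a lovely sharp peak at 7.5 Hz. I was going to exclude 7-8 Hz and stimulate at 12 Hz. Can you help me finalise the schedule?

Remeasure under ketamine/xylazine, without benzodiazepines, before choosing rates. Urethane slows the rd1 rhythm and narrows it to roughly 1 Hz. Under ketamine/xylazine, even with paralysis and ventilation, expect a peak at 10-15 Hz, about 5 Hz wide, agreeing in frequency with isolated retina. Your 12 Hz pulses could land right on it.

Fit each spectrum as background plus Gaussian peaks. Exclude a band around the median centre, using the median width (2.355 standard deviations) enlarged for variation between mice. Evidence is thin and excludes awake animals, so recheck during behaviour.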